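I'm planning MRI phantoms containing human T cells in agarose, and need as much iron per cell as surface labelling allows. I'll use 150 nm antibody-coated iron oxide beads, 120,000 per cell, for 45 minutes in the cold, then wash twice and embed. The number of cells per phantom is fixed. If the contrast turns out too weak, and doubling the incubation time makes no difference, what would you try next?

Best answer. Notice that doubling the time would leave the cells with the same batch of reagent throughout. That tests whether the reaction has finished, but not why. When a mixture contains a small share of effective material, the reaction can end as soon as that share is consumed, and extra hours with the remainder achieve little.

In your tube, the effective share may be the beads whose antibodies are numerous and face outwards, although that hasn't been shown directly. You could easily decide that the membrane has no room left, and give up on a label that could have supplied much more iron.

T cells can hold two to three times the load at which one incubation levels off, even though around 95% of the beads are still floating free at that point. Try changing the beads before changing the label. Give a million cells in 100 µL of PBS with BSA your usual dose for 30 minutes at 4°C, mixing gently every 10 minutes. Centrifuge for 10 minutes at 300 × g, remove the supernatant and repeat with beads straight from stock. Assay iron in washed samples from each round, with antigen-negative cells as a control. Three rounds is a sensible default, and you can embed once another round brings no more iron.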